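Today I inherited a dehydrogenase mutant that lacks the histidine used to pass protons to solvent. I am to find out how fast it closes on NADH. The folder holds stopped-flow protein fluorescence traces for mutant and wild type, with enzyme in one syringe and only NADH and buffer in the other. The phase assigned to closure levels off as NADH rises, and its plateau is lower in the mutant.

I should fit these data to the ordinary two-step model of binding followed by closure. With rapid binding, k_obs = k_open + k_close[NADH]/(K_d + [NADH]), so the plateau is the sum of the two rate constants. A relay mutation would worry me if a trapping ligand had to deprotonate after binding, since that first-order step could cap the rate at any concentration. I would then compare chemically different traps. These syringes contain no trap, however, so that step does not exist. I will analyze both proteins as usual and compare their constants.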